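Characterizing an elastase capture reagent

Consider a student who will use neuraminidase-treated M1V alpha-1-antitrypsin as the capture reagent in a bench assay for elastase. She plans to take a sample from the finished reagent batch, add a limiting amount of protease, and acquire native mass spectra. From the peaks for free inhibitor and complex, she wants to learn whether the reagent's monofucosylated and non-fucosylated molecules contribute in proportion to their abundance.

The first thing to establish is which material the conclusion will describe. Trouble arises when desialylated M1V stands in for the native protein, since the extra elastase complex associated with one fucose disappears after neuraminidase treatment, with the fucose still in place. Here the treated batch is itself the reagent. Whatever digestion has done to it is part of what the student wants to measure, and an untreated comparison is unnecessary.

She should exchange her sample into 200 mM ammonium acetate, add substoichiometric elastase, and locate glycoforms that differ only by the 146 Da of one fucose. For each, she divides the intensity of the complex by that of the free inhibitor. Dividing the monofucosylated ratio by the non-fucosylated ratio then compares the two, and independent repeats show the scatter.

A value indistinguishable from one means that neither form is detectably overrepresented in the complex signal. She should go ahead with the treated batch alone and report the result as a property of her reagent.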